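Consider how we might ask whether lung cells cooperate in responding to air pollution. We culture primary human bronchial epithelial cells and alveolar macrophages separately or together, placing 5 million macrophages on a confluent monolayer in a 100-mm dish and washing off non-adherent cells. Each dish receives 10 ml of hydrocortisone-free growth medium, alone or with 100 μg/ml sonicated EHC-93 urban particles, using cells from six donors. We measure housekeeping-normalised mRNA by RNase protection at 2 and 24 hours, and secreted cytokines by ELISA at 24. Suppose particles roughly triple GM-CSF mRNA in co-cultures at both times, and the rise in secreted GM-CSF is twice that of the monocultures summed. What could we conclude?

My first question is whether this could be injury masquerading as a response. Each dish receives 1 mg of particles over roughly 55 cm², or about 18 µg/cm², which is a substantial dose, and some toxicity by 24 hours is possible. To explain the result, though, death would have to release a lot of stored GM-CSF or selectively remove cells contributing housekeeping RNA. GM-CSF is largely made on demand, so there is little to spill. Tripling the ratio through cell loss alone would mean losing about two-thirds of the reference RNA while sparing the GM-CSF message, and doing so within two hours. That is implausible. Early induction, sustained message and more secreted protein together point to living cells responding.

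Next I wonder whether the co-culture simply contains more cells. Summing the monocultures accounts for that, since the volumes match and we are comparing particle-induced rises above each culture's own baseline. Macrophages might survive the wash in different numbers on epithelium and plastic, but retention would have to be at least twice as high on epithelium to explain the excess, and higher still if the epithelial cells supply much of the GM-CSF. Alveolar macrophages stick well to plastic, so I doubt that. Counting the washed-off cells would confirm it.

Assuming the pattern holds across donors, I would conclude that particles induce GM-CSF expression in co-culture early and sustain it, and that the two cell types interact to give about twice the additive secretory response. The protein comparison is the evidence for cooperation, with the mRNA supporting new synthesis. Macrophage TNF-α or IL-1β stimulating the epithelium is a plausible mechanism, but these data do not identify which cell makes the extra GM-CSF or whether contact is required. Transwell and conditioned-medium experiments would address those questions.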